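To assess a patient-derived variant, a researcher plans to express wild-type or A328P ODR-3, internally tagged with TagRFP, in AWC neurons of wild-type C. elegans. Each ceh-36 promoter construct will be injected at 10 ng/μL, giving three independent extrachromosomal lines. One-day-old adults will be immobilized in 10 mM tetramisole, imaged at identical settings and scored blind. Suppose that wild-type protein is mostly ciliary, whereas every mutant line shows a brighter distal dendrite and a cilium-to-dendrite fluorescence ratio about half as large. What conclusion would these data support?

The data would support the conclusion that A328P impairs the enrichment of ODR-3 in AWC cilia, leaving more of the protein in the distal dendrite. The defect is partial, since some mutant protein still reaches the cilium.

The cilium-to-dendrite ratio measures distribution within each neuron, so it is largely independent of overall brightness. The brighter dendrite also shows that the mutant is not simply poorly expressed or degraded. Identical imaging settings and blind scoring make the comparison fair, and both proteins carry the same tag.

Multicopy arrays do raise the possibility that excess protein saturates ciliary transport and backs up into the dendrite. To explain this result, however, the mutant arrays would have to express consistently more than the wild-type ones. Both use the same promoter and the same modest DNA concentration, and copy number varies by chance between lines, so it is unlikely to divide three independent lines of each neatly by genotype. Wild-type protein also remains mostly ciliary under these conditions, showing that transport copes with this sort of load. The difference is therefore reasonably attributed to the substitution.

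The experiment does not distinguish reduced entry into the cilium from reduced retention there, and it does not measure signalling. It provides good evidence that the variant disrupts ciliary localization of this Gα protein in the worm, consistent with a damaging effect in the patient.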